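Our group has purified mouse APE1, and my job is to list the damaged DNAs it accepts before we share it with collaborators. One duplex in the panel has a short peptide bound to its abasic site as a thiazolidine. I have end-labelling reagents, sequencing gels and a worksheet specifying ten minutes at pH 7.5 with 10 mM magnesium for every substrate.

That worksheet could give me a false negative. Human APE1 barely cuts this kind of adduct there, even at micromolar concentrations. I will add reactions at pH 6.8 with only 0.1 mM MgCl2, the crucial change, after removing stock EDTA. The human enzyme saturates near 20 nM and remains slow, but mouse may differ, so I will titrate and follow adduct loss for 40 minutes or longer against enzyme-free samples. Before listing it as accepted, I want a 3′-labelled fragment that trails the plain abasic product, showing that the peptide stayed attached.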